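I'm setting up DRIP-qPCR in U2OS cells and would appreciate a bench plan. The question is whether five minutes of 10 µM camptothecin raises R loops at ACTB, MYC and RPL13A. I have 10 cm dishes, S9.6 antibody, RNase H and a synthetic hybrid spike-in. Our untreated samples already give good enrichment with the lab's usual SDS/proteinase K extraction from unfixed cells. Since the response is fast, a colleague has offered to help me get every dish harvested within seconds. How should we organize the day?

Organize it around giving every dish 15 minutes without drug before lysis. Harvesting within seconds is likely to understate the increase and could hide it entirely.

At the end of treatment, topoisomerase I is trapped on cleaved DNA close to the new hybrids. Denaturing it with SDS makes those nicks permanent, and the hybrids probably unwind as you extract. Once camptothecin is removed, the enzyme can rejoin the strand. Vehicle cells carry few trapped complexes, so equally fast handling does not mean equal losses.

**Main experiment**

1. Start dishes a few minutes apart so that all, including vehicle, get identical timing.
2. When each pulse ends, remove the medium and rinse with prewarmed PBS.
3. Add warm medium without drug and return the dish to 37°C for 15 minutes.
4. Remove that medium and scrape into SDS/proteinase K buffer at room temperature.
5. Prepare the DNA normally and add your spike-in before the S9.6 pulldown.
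6. Calculate N = locus percent input / spike-in percent input. Induction is N(treated) / N(vehicle). State the pulse and recovery lengths alongside it.

Keep RNase H for specificity, but remember that both it and the spike-in are blind to extraction losses.

**Checks for your colleague**

The mechanism is an inference, and support for 15 minutes covers only selected loci in human cancer lines.

- Lyse an extra treated and vehicle pair immediately. Induction should be greater in the recovered pair.
- Track trapped complexes in parallel dishes. Use 1% SDS without protease, sonicate, add 0.1 volume of 2.5 M KCl on ice, and assay your three genes in the washed, deproteinized precipitate. If enrichment lingers, test other intervals and adopt the earliest near baseline, because waiting may also cost hybrids.
- Crosslink cells expressing inactive RNase H1 at minute five, without recovery, for R-ChIP. This tests whether the gain already existed when treatment stopped.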